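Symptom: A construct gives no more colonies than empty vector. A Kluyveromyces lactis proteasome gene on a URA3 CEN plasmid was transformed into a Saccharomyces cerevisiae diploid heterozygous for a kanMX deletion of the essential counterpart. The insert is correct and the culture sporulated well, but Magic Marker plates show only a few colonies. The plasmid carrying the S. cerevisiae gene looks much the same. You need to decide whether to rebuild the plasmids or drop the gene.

Possible cause: Both plasmids may work. Haploid-selection plates can miss around a third of real rescue, including rescue by the native gene. The reason is unsettled, although background can conceal slow growers.

Remedy: Dissect tetrads before rebuilding anything, as you should for any plating negative, even one whose native control worked. Place twenty tetrads each from the foreign, native, and empty-vector strains on YPD and incubate for about seven days. Copy the plates to G418, 5-FOA, and medium without uracil. Add tetrads until about fifteen G418-sensitive spores are Ura+, showing that deletion spores had enough chances to inherit the plasmid.

Interpretation: Repeated G418-resistant, Ura+ spores that fail on 5-FOA establish complementation. A small third colony qualifies, and four survivors are not required. Consistently poorer growth than with the native gene means partial rescue. Finding none counts as a negative only if the native plasmid rescues. If it fails again, or deletion spores survive with empty vector, record "unresolved."

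Caution: The miss rate is poorly established and reports conflict. Log both assays separately to learn yours.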